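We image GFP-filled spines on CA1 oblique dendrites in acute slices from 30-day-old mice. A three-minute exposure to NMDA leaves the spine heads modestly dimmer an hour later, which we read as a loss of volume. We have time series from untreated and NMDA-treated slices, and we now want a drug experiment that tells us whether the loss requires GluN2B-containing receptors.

The dimming arises when agonist binds GluN2B, whose cytoplasmic tail signals shrinkage without needing ion flow. Volume loss therefore depends on binding. Ro 25-6981 acts allosterically and permits binding, so it can halve the current yet spare shrinkage, falsely clearing GluN2B. It follows that the test drug must compete at the glutamate site. Apply 2 µM conantokin-G from 40 minutes before recording until imaging ends. Compare spine fluorescence, divided by its baseline mean, against vehicle 50–60 minutes after NMDA. If GluN2B is required, most of the loss should disappear.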